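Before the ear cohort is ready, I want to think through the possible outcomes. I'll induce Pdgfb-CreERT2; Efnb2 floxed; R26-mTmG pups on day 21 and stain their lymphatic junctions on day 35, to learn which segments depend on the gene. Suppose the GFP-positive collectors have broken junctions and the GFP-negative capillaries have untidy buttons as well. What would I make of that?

That is actually the pattern I should expect, even with no added challenge. It would point to an indirect effect, and I couldn't use it to say that capillary cells need Efnb2 themselves.

Collector damage is the probable source, possibly by hindering drainage. The images wouldn't settle that, since Efnb2 could have been lost without the reporter switching, and deletion in blood vessels could contribute even though their junctions and basal permeability stay normal.

What matters most is the standard against which I call a button untidy. I need equivalent capillaries from Cre-positive control littermates given the same tamoxifen, stained alongside for VE-cadherin and LYVE1 and scored under coded names. I'll follow each vessel to its blind end so that a mutant collector expressing LYVE1 doesn't slip into the count.

A confirmed difference would also mean that finding the same defect after pan-lymphatic deletion couldn't prove cell autonomy. I'll report it as a capillary defect that is probably secondary, and use only the control littermates for my baseline.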